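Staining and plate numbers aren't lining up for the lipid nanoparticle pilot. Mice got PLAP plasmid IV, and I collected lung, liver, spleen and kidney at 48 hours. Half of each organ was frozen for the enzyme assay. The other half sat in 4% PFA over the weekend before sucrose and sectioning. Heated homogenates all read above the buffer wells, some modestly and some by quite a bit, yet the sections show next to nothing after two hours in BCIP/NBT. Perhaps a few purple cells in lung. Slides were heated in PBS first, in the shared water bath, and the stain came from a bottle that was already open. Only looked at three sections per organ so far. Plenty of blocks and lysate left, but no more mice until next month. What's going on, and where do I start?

My best bet is that expression really is low and the plate is showing residual endogenous phosphatase. Plasmid nanoparticles often express weakly, and buffer wells don't measure tissue background.

1. Start by borrowing organs from several untreated mice of the same strain and assaying them beside yours at equal protein, after an hour at 65 °C. Only activity above the matching organ counts. Kidney can retain high endogenous activity despite heating, so confirm any excess there by staining or reporter mRNA.
2. Test the stain on briefly fixed PLAP-transfected cells, comparing old and fresh BCIP/NBT, with and without heating. Check the bath with a thermometer, since overheating kills PLAP too.
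3. Weekend fixation may have cost activity, so fix some of those cells equally long. Next time, stop at two to four hours.
4. Stain ten or more spaced sections per organ overnight, alongside negative tissue, to catch sparse cells.

If lysates beat the controls but sections stay blank, try anti-PLAP immunostaining with antigen retrieval.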